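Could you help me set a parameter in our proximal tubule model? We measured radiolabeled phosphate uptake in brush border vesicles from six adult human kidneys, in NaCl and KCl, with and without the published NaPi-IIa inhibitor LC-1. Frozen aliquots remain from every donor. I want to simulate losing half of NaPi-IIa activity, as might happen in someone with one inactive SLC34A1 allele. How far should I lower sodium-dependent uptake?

You need another measurement first. LC-1 blocks NaPi-IIb and NaPi-IIc as well as NaPi-IIa, so in human vesicles it overstates the NaPi-IIa share by roughly 20–40 percentage points. Your simulated deficit could be twice what it should be.

Thaw the aliquots and run vehicle, LC-1 and the selective NaPi-IIa inhibitor BAY-767 side by side, all in 1% DMSO. Titrate both compounds up to their 100 µM solubility limit and look for plateaus, since incomplete block by BAY-767 would make your deficit too small. Measure ten-second uptake in triplicate in both salts, then subtract KCl from NaCl to obtain V for vehicle, S for BAY-767 and P for LC-1.

For each donor, give the model three fractions: (V − S)/V for NaPi-IIa, (S − P)/V for NaPi-IIb/c, and P/V for transport outside the SLC34 family. Halve only the first, which lowers uptake by 50 × (V − S)/V percent, assuming no compensation. Present this as a prediction about membrane uptake, because vesicles do not measure reabsorption in a living carrier.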